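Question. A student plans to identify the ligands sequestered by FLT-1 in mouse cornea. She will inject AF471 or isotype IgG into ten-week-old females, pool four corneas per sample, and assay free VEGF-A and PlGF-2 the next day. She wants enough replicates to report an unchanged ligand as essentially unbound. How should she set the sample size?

Model answer. Her calculation needs an expected effect, and that effect is a product of two unknowns: how much is held, and what proportion the treatment liberates. When the second approaches zero, so does the effect, however large the first.

AF471 displaces mouse VEGF-A from immobilized FLT-1 but does not detectably displace PlGF-2. If this unexplained difference extends to cornea, more mice would only narrow the confidence interval around a misleading zero.

An antibody can neutralize a receptor without releasing every ligand, overlapping sites notwithstanding, so she must measure release before counting animals. She should preload plated receptor with each ligand, starting at 2 ng/ml for two hours, and compare retention after six hours with AF471 or isotype, keeping ligand constant and bracketing the corneal dose. For a displaced ligand, the smallest pool of interest times the fraction displaced gives a rough effect size, which clearance may shrink. For a resistant ligand, she should switch to receptor depletion or direct measurement of complexes, and calculate replicates for that experiment.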